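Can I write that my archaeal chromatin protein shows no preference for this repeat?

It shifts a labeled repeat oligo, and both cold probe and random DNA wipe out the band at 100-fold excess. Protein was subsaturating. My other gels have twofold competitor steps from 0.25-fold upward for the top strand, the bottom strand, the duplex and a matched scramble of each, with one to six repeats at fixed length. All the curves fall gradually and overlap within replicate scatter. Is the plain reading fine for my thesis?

Best answer: Yes. That reading is risky when it rests on one large competitor dose, which lets weak binders erase a band, or when the opposite strand was never offered to the protein. Then you would need to measure affinities across both strands, the duplex and scrambles. Your titrations already include all of those and cover partial competition, where a tighter binder would stand out by working at a lower dose. None did. Write that binding was nonspecific among the sequences tested under your conditions, and show the overlapping curves.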